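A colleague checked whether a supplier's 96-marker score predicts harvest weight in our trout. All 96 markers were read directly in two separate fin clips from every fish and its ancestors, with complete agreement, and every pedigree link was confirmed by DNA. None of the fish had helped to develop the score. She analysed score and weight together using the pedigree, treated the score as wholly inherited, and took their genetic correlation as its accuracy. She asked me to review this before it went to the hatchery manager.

Her analysis is sound. A marker score needs its own residual variance when miscalled genotypes, imputation or wrong parents add variation that the pedigree cannot explain. Here every marker was read directly and confirmed, as was the parentage, so the score passes from parent to offspring as an additive sum should. She can keep its residual variance fixed near zero and omit the residual covariance. The hatchery should receive the genetic covariance divided by the product of the two genetic standard deviations, along with the standard error of that correlation.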